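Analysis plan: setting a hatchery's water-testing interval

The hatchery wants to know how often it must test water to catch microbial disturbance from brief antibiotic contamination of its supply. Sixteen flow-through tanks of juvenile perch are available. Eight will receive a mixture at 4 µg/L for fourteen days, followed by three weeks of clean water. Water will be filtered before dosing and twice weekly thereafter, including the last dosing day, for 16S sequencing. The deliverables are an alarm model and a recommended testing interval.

The interval depends on how long the water itself is detectably different. Low-dose shifts can take two weeks to become clear and disappear within a week of washout, although fish skin may remain altered. Assuming five weeks of disturbance could justify monthly tests that miss most events, and would train the alarm on normal-looking positives.

1. We will freeze all filters and reserve three tanks per arm for validation. Both arms will be sequenced from the last dosing day first, then baseline, then washout and earlier exposure dates to locate the edges of the signal.
2. Baselines and controls will be undisturbed. Treated end-of-exposure water will be disturbed once confirmed. Early exposure will start as uncertain, and water a week or more into washout as "no detectable disturbance". Exposure history will be stored separately.
3. For each date, we will calculate Bray–Curtis dissimilarities among training tanks at equal depth and run PERMANOVA, permuting whole tanks. Same-day controls account for ordinary drift. We will report R², the treatment sum of squares over the total, beside its chance average of 1/(n−1), about 0.11 for ten tanks.
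4. A treated set will be positive only if its distances to controls exceed both control-to-control and baseline distances. Ambiguous sets will be excluded from training.
5. We will fit the alarm and check that validation scores rise during exposure and fall after washout.
6. The detection window, W, will be the span of consecutive confirmed dates. With tests every T days and random event timing, the chance of sampling within it is W/T, capped at one. We will recommend T no longer than W. If only one date is positive, denser sampling will be needed.

Existing evidence on timing is sparse, and weak power may shorten the apparent window. We will remeasure it for ponds, recirculation, therapeutic doses or lingering residues. A silent alarm will not be reported as fish recovery.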